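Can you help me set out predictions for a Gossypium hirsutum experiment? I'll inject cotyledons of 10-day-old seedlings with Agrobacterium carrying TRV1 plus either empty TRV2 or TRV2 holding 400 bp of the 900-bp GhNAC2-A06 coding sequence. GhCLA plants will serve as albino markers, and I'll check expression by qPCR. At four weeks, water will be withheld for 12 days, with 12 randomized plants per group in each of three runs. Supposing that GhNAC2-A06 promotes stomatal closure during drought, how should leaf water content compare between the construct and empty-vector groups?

Leaf water content should be lower in the construct group than in the empty-vector group after 12 days without water.

If GhNAC2-A06 promotes stomatal closure, silenced plants will keep their stomata open further into the drought. They will transpire more, dry their pots sooner and wilt earlier. Expect similar relative water content while the plants are well watered, followed by a widening gap as the soil dries. Its size will depend on the knockdown and the drying rate. Bleached GhCLA plants will show that silencing is active, and qPCR should show reduced target transcript in the construct group. Both groups receive Agrobacterium and TRV, so the effects of infection are shared.

Could the 400-bp fragment silence related genes? In this tetraploid it will very probably also silence the nearly identical D-subgenome copy, and other NAC genes could be affected if they share stretches of about 21 identical bases. To reverse your prediction, though, it would have to strongly silence a gene with an opposing effect, and nothing here suggests that. The D copy most likely does the same job, so silencing it should strengthen the difference. Simply describe the treatment as a knockdown of GhNAC2-A06 and probably its homoeolog.

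Compare leaves of the same position at the same time of day, with run as a blocking factor. You should see lower water content in the silenced plants across the three runs.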